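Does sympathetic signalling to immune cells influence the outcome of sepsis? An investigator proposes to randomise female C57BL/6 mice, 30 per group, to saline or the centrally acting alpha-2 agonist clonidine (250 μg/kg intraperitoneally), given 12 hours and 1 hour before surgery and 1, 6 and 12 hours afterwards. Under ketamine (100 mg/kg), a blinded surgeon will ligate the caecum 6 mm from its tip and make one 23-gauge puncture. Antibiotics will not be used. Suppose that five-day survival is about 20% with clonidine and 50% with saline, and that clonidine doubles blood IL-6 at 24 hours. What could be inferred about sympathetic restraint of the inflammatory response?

Imagine concluding that sympathetic signalling restrains inflammation, and later finding that wrong despite sound randomisation and blinding. The likeliest cause would be something clonidine does to the whole animal that saline cannot mimic.

Circulation is the main candidate. Septic mice rely on sympathetic drive to maintain heart rate and vascular tone, and clonidine withdraws it. Poor perfusion injures the gut and other organs, which raises IL-6, while reduced liver and kidney flow can slow its clearance. To explain your result, this need only tip about nine more of 30 mice into fatal shock in a model that already kills half. That is quite plausible. Each 250 μg/kg dose is large, you give five, and no fluid resuscitation is described. Peripheral alpha-2 vasoconstriction might partly sustain pressure at this dose, but it would not rescue cardiac output.

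Sedation and cooling push the same way. Alpha-2 agonists deepen ketamine anaesthesia and impair thermoregulation, so treated mice will probably wake later, become colder and drink less. Ketamine alone also gives poor surgical anaesthesia, so the controls would experience a different operation. Doubled IL-6 cannot separate these explanations from lost immune restraint, because it rises in sicker mice whatever the cause.

You could therefore infer that this clonidine regimen worsens survival and raises IL-6 in untreated caecal sepsis, but not that sympathetic signalling to immune cells restrains inflammation. Circulatory depression and hypothermia could readily produce both findings. I would first measure pressure, heart rate, temperature and lactate in septic and sham-operated mice, and give both arms adequate anaesthesia, analgesia, warming and fluids. Then test the immune route directly, for example by deleting beta-2 adrenoceptors in myeloid cells, measuring early cytokines and bacterial burden and confirming that haemodynamics are comparable.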